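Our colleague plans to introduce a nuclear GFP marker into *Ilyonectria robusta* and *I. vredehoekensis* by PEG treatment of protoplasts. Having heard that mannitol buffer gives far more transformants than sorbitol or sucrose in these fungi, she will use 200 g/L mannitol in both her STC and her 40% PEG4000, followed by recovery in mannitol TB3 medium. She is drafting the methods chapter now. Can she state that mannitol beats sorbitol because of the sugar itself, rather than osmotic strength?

She can call that the likely explanation, but she should not present it as settled. Mannitol and sorbitol have the same molecular weight, so equal weights give the same nominal molarity, and sorbitol still fails. That is good reason to favour her reading, although it does not identify the step at which the sugar acts. She should not stretch the argument to sucrose, which has about half the molarity at that weight and could be failing for that reason alone.

The effect itself needs no softening. In these two species, her recipe gives roughly 10–40 transformants per 10 µg of plasmid, and the other two sugars give few or none. This is so even though *I. vredehoekensis* regenerates best on sucrose. Her PEG concentration is also right, since 20% and 60% give almost nothing even with mannitol.

The bench plan should go ahead unchanged, and the chapter should read: "Mannitol was used in both solutions for its higher transformant yield. Its advantage over sorbitol most likely reflects the sugar itself rather than osmotic strength."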